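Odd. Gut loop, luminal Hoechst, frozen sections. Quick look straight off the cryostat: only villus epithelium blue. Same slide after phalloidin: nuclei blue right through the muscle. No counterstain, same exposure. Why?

Most likely the Hoechst moved when the section was wetted for phalloidin. It binds DNA noncovalently and isn't anchored by fixation. Leftover dye, probably from the lumen and the heavily loaded epithelium, can then reach every nucleus, since the cells are all dead and permeable. In effect, the section counterstained itself, so I'd trust the first look as the record of where the dye reached.

The other candidate is stray DAPI or Hoechst in the mountant or a shared jar. A section that never saw Hoechst, processed identically on its own slide, would settle that, since blue nuclei there mean the reagents are responsible. I'd read the mountant label first.

For the next run:

- I'll flush the loop well before freezing to reduce free dye, though washed tissue can still show spread.
- I'll image Hoechst on dry sections straight off the cryostat, without buffer, mountant or coverslip, save the positions, then stain and align the images by tissue outlines. Phalloidin on an adjacent section, on a separate slide, would also do.
- If I need both at once, I can try a 10 to 15 minute stain without detergent, rinse in a large volume and image immediately. Buffer alone can spread the dye, so I'll still take a dry image first as the map.

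If the marker has to survive full staining, I'll switch to something fixable, such as CellTracker for epithelial uptake or sulfo-NHS-biotin for luminal access.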